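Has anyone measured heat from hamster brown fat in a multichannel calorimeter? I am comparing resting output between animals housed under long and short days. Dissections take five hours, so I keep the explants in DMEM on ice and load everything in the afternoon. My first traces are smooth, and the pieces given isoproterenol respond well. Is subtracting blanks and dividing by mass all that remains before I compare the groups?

That arithmetic is fine, but change how the pieces wait. Mouse brown fat stored on ice produces less basal heat afterward, sometimes only half as much. Neither BIOPS nor a brief rewarming reliably protects the result. Stimulated output is largely spared, so your good isoproterenol response does not establish that resting output survived.

Drop each piece directly into high-glucose DMEM with stabilized glutamine, HEPES and 1% BSA, already at 37 °C. Keep it there for no longer than six hours, and alternate the housing groups as you dissect. Mouse explants handled this way stay close to fresh output, so cooling is unnecessary for them.

Support for this is limited, and hamsters may differ. Test it by loading your earliest warm-held pieces alongside comparable ones cut at the last moment. Using the same window before any plateau, calculate the held-to-fresh ratio of blank-corrected basal heat per gram. You want a value near one with a reasonably narrow confidence interval.

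Treat your existing baselines as provisional, and do not simply double them, because their loss is unknown.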